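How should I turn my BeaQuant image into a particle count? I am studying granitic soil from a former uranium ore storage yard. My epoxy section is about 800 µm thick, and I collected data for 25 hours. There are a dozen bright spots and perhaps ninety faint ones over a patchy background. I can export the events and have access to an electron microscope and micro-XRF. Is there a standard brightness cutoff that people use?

No cutoff will do this reliably. Against radioactive minerals, thresholds can miss half or more of the particles while admitting false ones. Your section is also thick enough for surface air pockets to create weak, nonradioactive spots. They move with the sample, and spectra cannot dependably identify them. Use the event times instead.

1. Export the timestamps for every spot, including the bright dozen. Make 25 one-hour bins and plot the fraction of that spot's counts in each. Do not discard the beginning as warm-up.

2. Examine the curves, which are your main evidence. Uranium grains run flat. Pockets generally grow for around 4–10 hours and then settle. Dust and electronic artifacts generally start strong and drop away, and both kinds of artifact can jump about. A short-lived nuclide would fall exponentially with its half-life.

3. Test against noise using χ² = Σ(n − m)²/m, where n is a bin's raw count and m is the mean. Combine bins until m exceeds five, and use one fewer degree of freedom than you have bins. For 25 bins, values above 36.4 indicate unsteadiness at the 5% level, so an occasional real grain will fail by chance. Flat curves with few counts remain undecided.

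4. Overlay the map on an electron image. A growing signal above a bubble or polishing pit is very probably false. If you are still unsure, polish below 100 µm, blow off the dust, and rerun, accepting that you will lose some grains.

5. Map the elements at the steady spots. Do not reject one merely because micro-XRF finds nothing, since autoradiography can be far more sensitive.

6. Report the thickness and three separate numbers for steady sources, probable artifacts, and unresolved spots. Even this count is incomplete, because uranium alphas only escape from approximately the top 20 µm.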